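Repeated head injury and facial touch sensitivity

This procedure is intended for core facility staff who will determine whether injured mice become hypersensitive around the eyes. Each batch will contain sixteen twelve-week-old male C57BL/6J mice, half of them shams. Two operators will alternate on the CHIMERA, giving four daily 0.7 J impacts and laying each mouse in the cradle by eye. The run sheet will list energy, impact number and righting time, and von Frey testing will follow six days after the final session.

With two operators positioning by eye, the contact point can shift by millimeters without anything on the run sheet changing. Strikes over bregma bring periorbital thresholds down by about 0.8 g, yet strikes roughly 5 mm in front leave them near the sham level on day six. Righting takes almost a minute longer in both cases. Placement must therefore be controlled and recorded in its own right.

1. Agree on one head position, defined by external landmarks, that puts the piston on the midline over bregma. Both operators must use it, because it determines whether the expected allodynia develops.
2. Assign mice at random and induce isoflurane anesthesia. Shams receive the same exposure every day, which separates the effect of impact from that of the anesthetic.
3. Align the head, ink the piston and deliver one 0.7 J impact. Repeat daily for a total of four.
4. Inspect the ink spot after each impact and enter its position in a new run sheet column. The spot shows where contact really occurred and lets you correct drift promptly.
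5. Time the righting reflex. It remains a good record of loss of consciousness, although it cannot distinguish the two locations.
6. On the sixth day after the last impact, give coded animals to a tester for periorbital von Frey measurements. Coding keeps expectations out of the scoring.
7. Treat any additional measurements as support. Grimace scores near day five and trigeminal ganglion Egr1 mRNA near day seven increase after bregma impacts, but Egr1 indicates injury and does not test pain. Glial markers increase after either placement, more so at bregma, and cannot establish allodynia.
8. Investigate placement first whenever a batch rights slowly but has sham-like thresholds. Raising the energy or replacing filaments would leave an aiming error uncorrected.

Sign off a batch as allodynic only on the strength of its thresholds against its own shams.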